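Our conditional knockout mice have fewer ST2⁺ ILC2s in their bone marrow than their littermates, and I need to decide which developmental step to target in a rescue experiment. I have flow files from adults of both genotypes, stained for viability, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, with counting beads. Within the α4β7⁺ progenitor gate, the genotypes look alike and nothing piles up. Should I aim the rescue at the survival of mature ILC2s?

Concluding that survival is at fault could mean overlooking an arrest just before ST2 expression. Developing cells turn α4β7 down as they turn IL17RB on, so a buildup of late committed precursors would lie largely outside the gate you examined.

Reanalyse the files before designing the rescue. Return to live Lin⁻ CD127⁺ CD135⁻ singlets and place no restriction on α4β7 or CD25. Gate ST2⁻ IL18Rα⁺ cells, since IL18Rα is retained until after ST2 appears. Divide them into uncommitted progenitors (PD-1⁺ IL17RB⁻), early committed precursors (PD-1⁺ IL17RB⁺) and late committed precursors (PD-1⁻ IL17RB⁺). Use your beads to obtain absolute numbers for each mouse, then backgate to see what the original analysis omitted in each genotype.

If late precursors accumulate while ILC2s fall, the final transition becomes your leading candidate. If they are depleted, look earlier. Normal numbers throughout would make survival more plausible without proving it. This ordering has limited support so far, so test any suspected block by sorting and culturing the affected stage from both genotypes.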